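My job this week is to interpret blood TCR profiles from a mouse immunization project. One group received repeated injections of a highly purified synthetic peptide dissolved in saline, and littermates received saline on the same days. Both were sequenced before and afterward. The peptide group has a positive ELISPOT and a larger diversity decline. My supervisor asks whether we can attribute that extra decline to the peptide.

What else went into these animals? With viral delivery, I would want an empty-vector group sequenced, since the preparation alone can narrow the repertoire as much as a vaccine while barely registering in peptide ELISPOT. These syringes held only peptide and saline, so that source of expansion is absent, and the littermates cover handling and time.

I will use the ordinary comparison: equalize depth, calculate D = exp(−Σ p ln p) from clonotype frequencies, and compare each mouse's log10(D_after/D_before) across groups. If the extra decline stands out from animal variation, I can attribute it to peptide treatment.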